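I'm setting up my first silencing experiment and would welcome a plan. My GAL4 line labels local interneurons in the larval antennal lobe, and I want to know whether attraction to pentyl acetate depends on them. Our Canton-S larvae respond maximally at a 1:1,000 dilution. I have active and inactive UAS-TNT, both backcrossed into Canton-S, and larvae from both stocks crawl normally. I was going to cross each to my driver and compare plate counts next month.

Each plate count reflects both what the driver silences and whatever the parental stocks contribute by themselves. Active UAS-TNT can apparently blunt attraction without GAL4, so your two crosses could differ even if the interneurons are irrelevant. Backcrossing and normal crawling do not exclude this. The evidence comes from a different odorant, so begin with a pilot.

1. Add crosses of each TNT stock to Canton-S.

2. Test these and driver with inactive TNT at several dilutions. Keep 1:1,000 if all respond normally. Otherwise, settle on the lowest concentration attracting all three robustly and similarly, before examining silenced larvae.

3. Assay the four genotypes side by side, using roughly 20 plates of 50 apiece. Score zone counts as (odor − solvent)/(odor + solvent).

4. Run a driver-by-TNT-form ANOVA and report the interaction with its confidence interval. Post-hoc tests must separate silenced larvae from both active TNT alone and driver with inactive TNT.

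5. Verify that an unrelated driver with active TNT spares attraction, confirm without TNT if possible, and limit your claim to that dilution.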